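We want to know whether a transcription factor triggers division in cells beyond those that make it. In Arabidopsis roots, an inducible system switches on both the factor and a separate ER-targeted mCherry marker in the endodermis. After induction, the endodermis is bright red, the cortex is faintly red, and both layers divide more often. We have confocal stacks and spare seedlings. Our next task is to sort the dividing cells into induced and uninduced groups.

The conclusion depends on whether the cortex was induced, so begin with how a cell becomes red. Apart from background, its signal is the sum of its own product, protein inherited through division, and protein received from neighbors.

mCherry inside the ER generally stays in its cell. However, some product may remain free, perhaps because translation starts after the signal peptide or targeting is incomplete. Free mCherry is about 27 kDa and crosses plasmodesmata readily, so uninduced cortex can turn red. Calling it induced would make a response at a distance look cell-autonomous. Independent lines would repeat the error, and untransformed roots would reveal only autofluorescence.

Imported protein occupies different compartments from ER-retained protein, which gives the procedure.

1. Take thin, high-magnification sections through cortical nuclei, setting the exposure for the cortex even if the endodermis saturates.
2. Score each layer separately. A network with a ring around a dark nucleus is ER signal, whereas a filled nucleus and cytoplasm indicate free protein. Haze crossing cell outlines suggests optical spillover.
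3. Plot intensity against distance from the endodermis. Declining free signal points to movement, although a gradient alone could reflect graded transcription.
4. Classify only cells with clear ER signal as induced, allowing for inheritance from an induced mother cell. Label cells with only free signal as probable recipients, with weak expression not excluded.
5. Check the boundary using ER-targeted CFP under the same control at comparable sensitivity, or RNA in situ hybridization for the transgene. This matters because the mobile fraction is unquantified and no correction factor exists.
6. Recount divisions using that boundary. Extra divisions outside it support action at a distance.

That action could involve movement of the factor itself or a downstream signal. To separate these, confine the factor with a bulky tandem tag and confirm that the fusion remains active.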